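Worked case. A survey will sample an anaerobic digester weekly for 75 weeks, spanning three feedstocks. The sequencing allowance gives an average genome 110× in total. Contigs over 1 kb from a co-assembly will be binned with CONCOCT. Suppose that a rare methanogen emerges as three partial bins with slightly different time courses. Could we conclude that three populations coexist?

Begin with the amount of evidence behind each point in those time courses. Whenever a limited number of counts is shared among many measurements, items with identical underlying behaviour can look different by luck. A model built for smooth, bell-shaped scatter may then assign them to separate groups.

Here the average genome receives about 1.5× per week, and a rare one much less. CONCOCT's log-transformed coverages will depend heavily on stray reads and on the pseudocount added to them. One methanogen could thus be broken into three, exaggerating diversity, so the bins alone cannot establish coexistence.

Many shallow samples can lower the accuracy of coverage-based binning. Since not every laboratory finds this, test it on the case at hand. Examine single-copy genes: complementary sets suggest one divided genome, whereas repeated sets support several. Then rebin from the raw reads per contig per week using a multinomial mixture, such as MetaGen, which can gain from additional samples. Choose the cluster number by the Bayesian information criterion. Because this method separates strains only partly, merge the three bins only if the marker genes agree.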